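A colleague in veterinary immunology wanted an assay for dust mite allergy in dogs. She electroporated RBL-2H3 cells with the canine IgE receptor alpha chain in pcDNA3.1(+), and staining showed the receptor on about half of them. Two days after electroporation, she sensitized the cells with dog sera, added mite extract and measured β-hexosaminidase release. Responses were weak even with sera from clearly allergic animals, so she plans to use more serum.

More serum cannot fix the makeup of the well. Cells lacking the canine receptor still contribute enzyme to the total, so the response that depends on that receptor appears at about half its size.

Her plasmid carries neomycin resistance, and she can use it without waiting for a stable line. In electroporated RBL-2H3 cells, a day under G418 can turn a half-positive culture into one approaching 90% positive.

She should electroporate at least twice her usual number of cells, rest them for 24 hours without drug, and add 0.6 mg/ml G418 for the following 24 hours. Empty-vector cells need identical treatment. She should then wash away the dead cells, plate equal numbers of survivors and sensitize with serum. Release is supernatant activity divided by the sum of supernatant and lysate activities.

This schedule rests on one laboratory's work, and her application needs its own pilot. She should repeat the receptor staining with and without selection, and confirm that selected cells respond to a standard IgE and antigen, with spontaneous release below about 3%.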